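When does plenty of something mean that it is arriving quickly? I've been reading about H3.3, a histone variant whose abundance usually signals rapid replacement of DNA-packaging proteins. At certain chromatin boundaries in fly cells, it peaks where replacement is actually slower, possibly because the long-lived packaging there favours this variant.

Sister astrocytes in mouse cortex raise a similar difficulty. Side-by-side pairs look newly divided, yet remain common after division has almost ended, probably because older sisters are slow to move apart. In each case, a long stay may be passing for frequent arrival.

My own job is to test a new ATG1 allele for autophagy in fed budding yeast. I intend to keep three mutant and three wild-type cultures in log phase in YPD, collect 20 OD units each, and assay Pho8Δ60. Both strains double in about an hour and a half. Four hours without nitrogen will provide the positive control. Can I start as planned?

I would also be reading a rate from an abundance, which depends on how long things linger. Activated phosphatase is my H3.3 or my astrocyte pair, and growth thins it out as replacement or separation does those. My error would run the other way, though. At this doubling time, cells should hold only about two hours' worth of product, so I might discard an allele that works.

A mutant with real constitutive autophagy can read as wild type in YPD, probably through this dilution. Matching growth doesn't help, because the difference shrinks while background remains, and my starved control barely divides. Before calling anything inactive, I'll split the cultures at OD600 0.3 and add one volume of fresh 2 M hydroxyurea to nine of culture, giving 200 mM. I'll compare the arrested strains at four and eight hours, checking that wild type stays at baseline and that Sch9 phosphorylation shows TORC1 still active.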